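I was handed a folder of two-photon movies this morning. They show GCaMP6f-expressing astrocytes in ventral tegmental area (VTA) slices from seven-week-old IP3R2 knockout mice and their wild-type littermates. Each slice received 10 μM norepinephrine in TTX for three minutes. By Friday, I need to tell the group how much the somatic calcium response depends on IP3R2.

Counting responders and expecting silent knockouts is the natural first move. But most VTA somata may respond in both genotypes, so counts could hide the effect. I'll first confirm that our wild types respond, since labs disagree on that for unknown reasons. Then I'll calculate ΔF/F0 = (F − F0)/F0 with a fixed pre-drug baseline and compare maximum, area and shape over the minute after onset. Knockouts may show a plateau about a third as high as the wild-type oscillations. The evidence is thin, so I'll check that against our traces.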